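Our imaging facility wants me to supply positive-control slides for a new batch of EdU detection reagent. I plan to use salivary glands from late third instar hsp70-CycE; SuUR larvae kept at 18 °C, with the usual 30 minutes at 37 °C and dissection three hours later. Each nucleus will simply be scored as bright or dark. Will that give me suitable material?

I would change the pulse if I needed these nuclei to begin S phase together, since 37 °C scatters their entry and 35 °C gets them all replicating by 90 minutes. But these slides only have to show EdU signal, and any stage of S phase will do. By about three hours, labeling is complete after 37 °C as well, so my schedule already covers the stragglers. I will shock at 37 °C as planned, wait three hours at room temperature, dissect, label in 4 µM EdU for 7–10 minutes, and fix immediately.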